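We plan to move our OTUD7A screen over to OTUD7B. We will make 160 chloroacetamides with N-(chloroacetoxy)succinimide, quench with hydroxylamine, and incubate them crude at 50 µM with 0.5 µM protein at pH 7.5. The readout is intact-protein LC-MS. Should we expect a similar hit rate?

Your protein will receive a whole reaction mixture, and substances riding along with a sample can suppress its readout. In vaccine testing, the preservative thimerosal reaches the antibody assay plate and weakens the signal, possibly by harming proteins there.

Hydroxylamine makes that journey in your screen. OTUD7A tolerates it, but OTUD7B loses its MS signal, probably through destabilisation. Expect poor spectra, which could be mistaken for a low hit rate.

Check your construct's absolute signal after full incubations with DMSO, hydroxylamine alone, and quenched and unquenched amine-free blanks. If the loss appears, and the unquenched blank remains mostly unmodified, screen without quenching. Read background from reagent-only wells, throw out compounds that add more than once, and verify hits in purified form.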